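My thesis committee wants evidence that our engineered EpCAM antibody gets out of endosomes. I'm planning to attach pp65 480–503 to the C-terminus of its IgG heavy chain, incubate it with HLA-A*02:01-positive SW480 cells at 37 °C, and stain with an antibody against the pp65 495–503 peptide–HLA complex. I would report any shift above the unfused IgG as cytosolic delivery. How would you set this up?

A quick reading of that shift would credit endosomal escape with complexes formed from outside the cell. The 480–503 fusion loads surface HLA directly and stains even at 4 °C. Your unfused IgG has no epitope, so it cannot correct for this. Your antibody may truly deliver, but that comparison would not establish it.

The essential change is to extend the cargo to pp65 480–516. Those 13 native downstream residues prevent outside loading, leaving display that depends on arrival and processing in the cytosol.

Two tempting shortcuts both fail. A tail below roughly seven residues produces no display even in warm cells, so stay at about 13–16. Joining only 495–503 to the linker loses all display along with the background, so retain the 15 upstream residues.

Stain cells treated with the new fusion alongside cells given unfused IgG, an escape-deficient antibody bearing the same cargo, or free 495–503 peptide to confirm that the stain works. Show your committee the 480–516 fusion's signal over its escape-deficient partner.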